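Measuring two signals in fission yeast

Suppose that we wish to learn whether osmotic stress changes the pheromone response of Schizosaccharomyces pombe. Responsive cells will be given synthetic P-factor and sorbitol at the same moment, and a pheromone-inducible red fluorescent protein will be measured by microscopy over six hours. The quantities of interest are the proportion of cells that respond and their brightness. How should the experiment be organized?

Begin by establishing that the cells survive the two treatments together. In budding yeast, 10 µM alpha factor combined with 1 M sorbitol kills about a third of log-phase MATa cells within two hours. The same pheromone dose with 0.75 M KCl kills about fivefold fewer, making that the default recipe for that species. The recipes differ in chemistry and osmotic strength, and the cause is unresolved. For fission yeast, this is a risk to check in a pilot.

First, prepare cultures with no osmolyte, with sorbitol and with osmotically matched KCl, each with and without pheromone. About 0.6 M KCl matches 1 M sorbitol. Controls with single stimuli are insufficient by themselves, since they cannot reveal death that requires both.

Second, sample before treatment, at two hours and at six hours. Stain with 0.01% (w/v) methylene blue, confirming with heat-killed and untreated cells that it distinguishes dead from living in your strain. The dead fraction is the number of blue cells divided by the total.

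Third, read the pattern. Excess death only in sorbitol plus pheromone supports an osmolyte-specific interaction. Similar death with one stimulus alone points to that stimulus. Equally high death in both combinations argues against an effect specific to sorbitol.

Fourth, examine the red channel. Cell death can produce spurious signal in red fluorescent protein assays, so a dead cell might be scored as a responder. Image unstained, reporter-free cells after the same treatment. Any new red signal in them is an artifact.

Finally, exclude dead cells using evidence independent of the reporter, such as a stain applied after imaging. Darkness is not such evidence, because a living cell may simply respond late.

If both combinations leave nearly all cells alive, use either. Otherwise, choose conditions that your counts show to be well tolerated, and calculate response frequency and brightness among the survivors.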